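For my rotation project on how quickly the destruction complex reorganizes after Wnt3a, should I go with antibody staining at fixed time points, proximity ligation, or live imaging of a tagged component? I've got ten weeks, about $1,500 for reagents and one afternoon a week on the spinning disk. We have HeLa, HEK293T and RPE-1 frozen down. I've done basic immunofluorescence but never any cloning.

I'd use antibody staining at fixed time points, which fits your skills, budget and weekly microscope slot.

Start with RPE-1, which are flat and Wnt responsive. Fix at 0, 5, 15, 30, 60 and 120 minutes after 100 ng/mL Wnt3a, alongside vehicle controls. Stain AXIN1 with DVL2, and use β-catenin accumulation to confirm the response. Spend the first two weeks validating antibodies against siRNA, since endogenous AXIN1 is faint, then run three independent time courses.

I'd skip HEK293T, whose adenoviral E1B-55k can trap endogenous AXIN1 and DVL2 in a perinuclear aggregate regardless of Wnt. Not every lab sees this, so check by co-staining E1B-55k if you use them.

Proximity ligation is the fallback if the antibodies are specific but show no visible redistribution, though it would take much of your budget. Live imaging wins if you can borrow an endogenously tagged line. Making one would consume the rotation, and overexpression changes the puncta you want to measure.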